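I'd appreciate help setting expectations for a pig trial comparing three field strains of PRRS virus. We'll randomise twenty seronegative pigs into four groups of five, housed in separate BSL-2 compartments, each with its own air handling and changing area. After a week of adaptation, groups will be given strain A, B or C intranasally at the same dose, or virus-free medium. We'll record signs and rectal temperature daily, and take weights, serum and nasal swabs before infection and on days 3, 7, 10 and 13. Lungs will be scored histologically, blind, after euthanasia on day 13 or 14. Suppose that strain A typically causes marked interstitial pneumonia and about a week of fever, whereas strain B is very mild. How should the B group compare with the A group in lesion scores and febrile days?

Let's imagine that B ends up looking as bad as A while the mock pigs stay healthy, and work backwards. One route is something confined to B's room or inoculum, such as a second respiratory pathogen or stray strain A. The mock group would miss that, but it would take a substantial infection to erase a marked difference. Randomisation, separate air and separate changing areas make it unlikely, and we could check the stored sera and swabs.

Could we instead miss A's disease through timing? Daily temperatures will capture a week of fever, and days 13 to 14 fall within the period when PRRS interstitial pneumonia is well developed. A one-day spread in necropsy should matter little if we balance it across groups.

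Finally, B could look mild because the inoculation failed. Intranasal infection of seronegative pigs is usually efficient, and testing the serial sera for virus would expose a failure.

So we should expect B to have clearly lower lesion scores and fewer febrile days than A. As a rough estimate, B pigs will have zero to two febrile days against about seven for A, with absent or mild, patchy septal thickening against marked interstitial pneumonia. B may sit close to the mock group despite being viraemic.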